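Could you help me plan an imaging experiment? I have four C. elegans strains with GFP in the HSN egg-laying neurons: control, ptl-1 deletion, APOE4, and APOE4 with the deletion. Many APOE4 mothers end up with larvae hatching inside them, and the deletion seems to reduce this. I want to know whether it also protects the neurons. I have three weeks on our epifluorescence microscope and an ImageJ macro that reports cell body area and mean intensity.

Make the path of the proximal axon your main readout. Deleting ptl-1 alone makes the soma look larger and dimmer without increasing internal hatching (bagging), so your macro could report damage in working neurons.

1. Put every imaging group on FUdR from mid-to-late L4. Internal larvae may distort the HSN, and discarding bagged mothers would remove the worst affected.

2. Image 80 to 100 animals per strain on adult day 3, and code the files.

3. Learn the normal route from controls, looking at the roughly 11 µm between soma and vulval muscles. Accept both a thicker anterior segment that turns ventrally at a right angle and a thin segment running directly ventrally.

4. Call an axon abnormal if it has an extra turn of about 90°, an atypical stretch at about 45°, or an anterior hook. Count it even if it is continuous and resembles a guidance error.

5. Divide abnormal axons by scored axons and compare strains by chi-squared test. Trace path length as support, since affected axons tend to be longer.

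6. Separately score blebbing, beading and missing processes or cells, still blind. These can track dysfunction by day 3, but appear inconsistently. Both APOE4 and the deletion dim GFP, so look for any missing soma with differential interference contrast optics.

7. Score bagging in unsterilized siblings. A useful readout should rank the strains much as bagging does, with the deletion alone near control.

8. Image L4 and day 1 animals, measuring soma distance from the vulva and nerve cord. Normal early anatomy followed by more abnormal paths supports adult onset. Defects at L4 or displaced somas suggest a developmental cause.

Protection would appear as fewer abnormal paths in the combined strain than with APOE4 alone. Report this as reduced age-related axon dysmorphia, since shape does not demonstrate cell death. The criteria rest on one laboratory's qualitative scoring and link shape to function only across populations, so your own bagging check matters.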